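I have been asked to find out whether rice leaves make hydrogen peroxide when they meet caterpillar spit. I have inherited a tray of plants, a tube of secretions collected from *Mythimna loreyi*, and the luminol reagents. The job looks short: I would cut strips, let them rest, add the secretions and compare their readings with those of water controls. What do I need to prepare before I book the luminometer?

I need to dialyze that tube first. Crude secretions dim luminol even at 1:500, so responding leaves could look completely inactive. Diluting further would cost me elicitor, and heating is unlikely to remove what seems to be a small molecule. I will use a 3.5 kDa membrane against cold water, keep what stays inside, and apply it at 1:100. I will read treated and control strips beforehand and at one, three and five hours. Since small elicitors may escape, my answer will cover only the large molecules.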